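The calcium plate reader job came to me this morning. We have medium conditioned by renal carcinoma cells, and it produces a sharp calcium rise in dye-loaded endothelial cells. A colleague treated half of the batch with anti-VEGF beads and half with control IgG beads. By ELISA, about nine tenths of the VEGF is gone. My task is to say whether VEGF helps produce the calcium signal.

The standard move is to inject both media as strong as possible and compare peaks, but both peaks could be at the ceiling. Beads leave some ligand behind, just as siRNA does, and they leave the other agonists too.

I can see the risk from response = C/(C + EC50), where C is ligand concentration. If VEGF started at 100 times its EC50, removing 90% would move the response only from 99% to 91% of maximum. Diluted twenty-fold, that hypothetical pair would give 83% and 33%.

My first plate will therefore hold only the IgG-treated medium, at the highest strength I can deliver and at 1:5, 1:20, 1:50 and 1:100, counted as final dilutions in the well. I will extend the series if the peak has not shrunk. Having picked a point just off the plateau with plenty of signal, I will dilute both media identically and keep that setting for independent batches. Restoring VEGF to the diluted control level should rescue any loss. My conclusion will apply to that dose, and I will show the strongest condition beside it.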